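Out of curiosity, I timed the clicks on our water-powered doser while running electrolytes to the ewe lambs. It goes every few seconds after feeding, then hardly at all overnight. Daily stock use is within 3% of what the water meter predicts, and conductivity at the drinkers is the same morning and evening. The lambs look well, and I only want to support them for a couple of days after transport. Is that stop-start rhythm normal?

Yes, that is exactly how it should behave. A water-powered doser is driven by the water passing through it, and each cycle adds a fixed amount of stock to a fixed volume of water. Lambs drink heavily after feeding and very little overnight, so the clicking speeds up and slows down while the concentration stays the same.

Your own checks bear that out. Stock use within 3% of the meter's prediction is good agreement for this kind of pump, and matching conductivity morning and evening shows that the mix at the drinkers is holding steady. There is nothing to adjust.

Carry on at the label rate for the couple of days you planned, with good hay available. Make the stock fresh each day and keep it covered and shaded, since many electrolyte products contain sugar and spoil in the warmth. Refilling just before the morning feed works well, because the bucket is then full when demand is highest.

When you finish, put the suction tube in a bucket of clean water and let the doser rinse itself through a busy drinking spell. Then switch to bypass, flush the line and rinse the drinkers, so that leftover salts don't crust on the seals and sugar doesn't feed slime. The lambs can go straight back to plain water without tapering.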